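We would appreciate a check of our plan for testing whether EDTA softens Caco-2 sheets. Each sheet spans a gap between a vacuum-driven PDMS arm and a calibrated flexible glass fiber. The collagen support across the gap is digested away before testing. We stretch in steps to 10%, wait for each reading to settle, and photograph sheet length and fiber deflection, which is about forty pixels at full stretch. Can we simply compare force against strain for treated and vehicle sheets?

Yes, the steady curves answer your question. Static readings become uninformative when cells sit on a PDMS membrane that carries nearly all the load. In that arrangement, recoil time against a cell-free baseline can reveal the tissue, although results are mixed and it needs checking on each rig. Your support has been digested away, so the force bending the fiber passes through the cells alone.

Multiply fiber deflection by its spring constant to obtain force, and divide by sheet width to obtain tension. Calculate strain as (L − L₀)/L₀ from the sheet's own length, since some of the arm's travel goes into bending the fiber. Fit tension against strain over the linear range.

Measure each sheet before and after exposure, using the same steps and waiting times, and compare the fractional change in slope between EDTA and vehicle. Count sheets as your replicates, and record tears or slipping attachments separately. A drop in slope beyond the variation in vehicle sheets means that EDTA has softened the tissue.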